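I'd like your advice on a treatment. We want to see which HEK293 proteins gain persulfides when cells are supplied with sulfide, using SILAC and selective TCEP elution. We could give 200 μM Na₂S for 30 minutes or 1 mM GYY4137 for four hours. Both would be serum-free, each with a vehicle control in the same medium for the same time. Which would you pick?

Many would worry about four hours without serum, but your time-matched controls account for that.

What concerns me is how long a precursor gets to become useful. A single quick dose may be gone before much is converted, whereas a sustained supply keeps offering opportunities. Sulfide can't attack reduced cysteines without an oxidation step, so the short option could wrongly persuade you that these proteins never respond.

I'd pick GYY4137. In HEK293, that regimen can raise most quantified sites, while the Na₂S pulse can raise practically none. Conversion probably matters, but this is unproven, and labs disagree: in other cells, sulfide salts can raise total persulfidation in as little as an hour.

Try both against vehicle before committing, with 200 μM Na₂S₄ for 30 minutes to show that the assay can detect induction. Normalize to non-cysteine peptides in the unenriched input, and proceed with the sulfide regimen that clearly shifts the distribution.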